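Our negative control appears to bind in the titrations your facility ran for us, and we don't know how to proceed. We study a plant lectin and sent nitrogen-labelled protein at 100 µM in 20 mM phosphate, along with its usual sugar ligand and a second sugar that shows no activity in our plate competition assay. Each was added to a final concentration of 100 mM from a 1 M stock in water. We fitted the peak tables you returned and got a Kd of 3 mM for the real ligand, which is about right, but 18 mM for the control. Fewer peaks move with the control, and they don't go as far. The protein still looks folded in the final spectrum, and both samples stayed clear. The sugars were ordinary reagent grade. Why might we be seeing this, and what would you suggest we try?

My best bet is that your control really does bind weakly. Lectins often recognise related sugars, and a plate assay can easily miss an 18 mM interaction. A sugar making fewer contacts could well give fewer, smaller shifts.

Start by mapping the moving peaks from both titrations onto the sequence or structure and inspecting the curves. That should help separate these causes, listed with the likeliest first.

1. Genuine weak binding would move a subset of the binding-site peaks, with curves that flatten and share one Kd. At 100 mM you should be about 85% saturated. In that case, report it as a roughly sixfold weaker ligand and choose another control, such as galactose for a mannose-specific lectin.
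2. Concentrated sugar can cause small solvent shifts, which a fitting program will still turn into a Kd. These tend to be scattered over the surface and nearly linear with concentration. Check the referencing, then refit with a linear background term and see whether any saturation remains.
3. The pH may have drifted, since you added about a tenth of the volume as unbuffered stock. This mainly affects peaks near histidines and other titrating groups. Measure the final samples, and if they have moved by more than about 0.1 unit, repeat with pH-matched stocks in the protein's buffer.

Contamination with the real ligand is unlikely. It would take about 17% to give that Kd, and the same peaks would move nearly as far.

The most useful next experiment is competition. Record the protein with 3 mM real ligand, with and without 100 mM control, at matched pH. If they share a site, occupancy by the real ligand should fall from about 50% to 13%, so peaks that respond only to it will move back towards their free positions. If they stay put, the control is acting elsewhere or nonspecifically.

If protein is short, repeat the plate assay with the control taken up to 200 mM, alongside an unrelated sugar.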